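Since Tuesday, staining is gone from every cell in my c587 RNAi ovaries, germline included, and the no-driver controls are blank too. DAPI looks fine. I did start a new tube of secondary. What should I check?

The new secondary is the prime suspect, since blank controls point to the staining rather than your RNAi. Check its label first for the species it recognizes, the isotype if your primary is a mouse monoclonal, and the fluorophore. Then check the dilution and, if it came lyophilized, how it was reconstituted.

To settle it in one run, split control ovaries four ways. Stain with your primary or a reliable one from the same host, each followed by the new secondary or a borrowed one known to work, typically at 1:500 for two hours at room temperature. If only the new secondary fails, replace it. If your primary fails with both, thaw a fresh aliquot. If everything is blank, make fresh 4% formaldehyde and buffers, and confirm that the Triton went in, because DAPI gets into tissue that antibodies can't.

Before that run, image a slide that worked before Tuesday. If it is also blank, check the laser, filters and saved settings, since DAPI only vouches for its own channel.

Keep your blank samples. If the secondary was at fault, you can often rescue them by washing in PBS with Triton and restaining with a good one, even after unmounting.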